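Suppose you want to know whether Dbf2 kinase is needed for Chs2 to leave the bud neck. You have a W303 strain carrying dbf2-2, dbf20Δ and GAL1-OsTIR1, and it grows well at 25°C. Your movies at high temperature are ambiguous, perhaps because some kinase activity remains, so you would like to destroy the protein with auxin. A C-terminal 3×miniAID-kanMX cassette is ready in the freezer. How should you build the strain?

Leave that cassette in the freezer until you have introduced CDC14-TAB6-1. With Dbf20 gone, a weakened kinase carries an essential job alone, and a C-terminal tag pushes it below what survival requires. The cells are inviable without any auxin or galactose, and one miniAID repeat is lethal just as three are.

Dbf2 helps release Cdc14 from the nucleolus. The dominant TAB6-1 allele loosens that anchoring, so the tagged cells can live. Cross it in and confirm it by sequencing. Then tag, select on YPD with G418 at 25°C, and check that the dbf2-2 mutations remain.

Next, spot clones and their parent at 30°C on YPD and on 2% raffinose with 1% galactose, with and without 0.1–0.25 mM auxin. The bypass is only partial, so tagged clones should fail on galactose plus auxin and grow everywhere else.

Time your Chs2 movies from a western blot of the depletion, and put the bypass in every control. Watch for rebudding, too, because these cells may not arrest uniformly.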